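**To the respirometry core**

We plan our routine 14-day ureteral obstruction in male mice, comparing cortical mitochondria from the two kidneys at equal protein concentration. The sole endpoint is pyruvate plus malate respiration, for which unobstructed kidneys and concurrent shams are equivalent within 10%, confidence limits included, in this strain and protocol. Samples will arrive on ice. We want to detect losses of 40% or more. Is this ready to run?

**Reply**

Your control comes from an injured animal, and a control that declines can conceal a loss. Depletion of the lipid PIP2, for instance, can be missed when it is divided by a precursor that also falls. After 14 days of obstruction, mitochondria in the opposite kidney can likewise be impaired, which is why estimating the effect takes a comparison with shams.

For that to mislead you, though, the opposite kidney must shift appreciably in the endpoint you measure. You already have the sham comparison for this substrate, strain and protocol, and it limits any shift to far less than the loss you seek.

Go ahead as planned. Process each pair together, and report the paired difference in pyruvate respiration with its confidence interval.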